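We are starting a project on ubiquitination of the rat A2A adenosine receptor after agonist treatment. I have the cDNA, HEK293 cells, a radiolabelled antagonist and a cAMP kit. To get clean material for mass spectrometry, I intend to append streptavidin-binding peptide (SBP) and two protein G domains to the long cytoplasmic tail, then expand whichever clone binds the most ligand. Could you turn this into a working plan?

I would change both the tag position and the way you choose a clone. On human A2A, that C-terminal cassette makes agonist about 20 times less potent at raising cAMP, although antagonist affinity remains normal. It probably obstructs Gs coupling despite the long tail. At the N-terminus, which is short and lacks a signal peptide, it leaves the response intact. The evidence is limited to the human receptor in HEK293 cells, so steps 2 and 3 must confirm it for rat.

1. Assemble the promoter, Kozak sequence, start codon, two protein G domains, TEV site, SBP and complete rat receptor with its own stop codon. Make an untagged version too, and include your C-terminal design to compare placements directly.
2. Isolate about three stable clones of each. Obtain Kd and Bmax from antagonist saturation binding, and select lines with similar receptor numbers. Simply taking the highest expresser could let spare receptors disguise a defect.
3. Measure cAMP across a full range of CGS21680 concentrations, since a single high dose can conceal lost potency. Divide each tagged EC50 by the untagged value. Continue with a construct whose ratio is near one, relative to the spread among clones, and whose maximum is comparable.
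4. Treat that line with agonist or vehicle, and prepare membranes with protease and deubiquitinase inhibitors. Solubilise in 0.1–0.5% dodecyl maltoside at a detergent-to-protein mass ratio of 4:1 to 8:1. Clarify and dilute to 0.1–0.2%.
5. Bind to IgG, wash out the inhibitors, release with TEV, bind to streptavidin and elute with biotin. Process untransfected cells identically.
6. Measure how much receptor is at the surface. Some purified receptor will come from the endoplasmic reticulum, where ubiquitination may reflect quality control.

Finally, verify your main findings on untagged receptor, because a normal cAMP curve does not guarantee normal ubiquitination.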